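When a method is designed to remove something, how much stays? Speech researchers use software to cancel the natural variation in vowels that speakers hear through headphones. Even at full cancellation much can remain, probably through tracking and filtering errors. Speakers who keep correcting themselves may then wrongly seem not to rely on hearing.

Biochemists meet something similar when they replace one amino acid to protect a protein from a plant virus protease. Ordinary-looking fragments can still appear, probably because the enzyme cuts next door. The mechanisms differ, but in each case the intended abolition is only partial.

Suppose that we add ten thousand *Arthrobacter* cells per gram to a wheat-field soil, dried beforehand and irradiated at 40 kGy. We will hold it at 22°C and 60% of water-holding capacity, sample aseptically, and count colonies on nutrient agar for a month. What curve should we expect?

The soil is being considered empty because of what will be done to it. When removal falls short, the remainder's effects get assigned to something else. Here radiation stands where the software and mutation stood, and native survivors are the uncancelled portion. Unlike vowel variation, they can breed: ten per gram, doubling twice daily, would pass a million within nine days.

A rise and plateau would therefore be unsurprising, but could appear even if the *Arthrobacter* died.

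Dried soil can harbour live *Deinococcus* after more than 40 kGy. How much this usually distorts counts is unknown, so regard the curve as an upper bound until survivors are excluded. Incubate replicate uninoculated vessels alongside, plate them at every sampling including the last, and keep those plates a week or more. Confirm each colony type by strain-specific PCR before calling the rise inoculant growth.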